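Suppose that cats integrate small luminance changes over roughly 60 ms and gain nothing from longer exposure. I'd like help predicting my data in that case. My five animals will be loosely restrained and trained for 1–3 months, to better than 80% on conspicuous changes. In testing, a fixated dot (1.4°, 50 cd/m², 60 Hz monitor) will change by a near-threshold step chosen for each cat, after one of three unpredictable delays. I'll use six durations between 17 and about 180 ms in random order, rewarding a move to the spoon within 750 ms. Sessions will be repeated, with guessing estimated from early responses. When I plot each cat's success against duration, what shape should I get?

With a fixed luminance step, the accumulated signal grows roughly in proportion to duration until the integration window is full. A 60 Hz monitor supplies frames of about 17 ms, so one, two and three frames provide roughly 28%, 56% and 83% of the maximum signal, and four frames provide all of it. Success should follow this growth, although not necessarily linearly.

One risk is that the step could be so large that a single frame is reliably seen, or so small that nothing is. Either would flatten the curve. Choosing a near-threshold step for each cat makes this unlikely, given a more than threefold range of effective signal.

Guessing and lapses could also obscure the shape. To manufacture a bend, however, they would have to vary with duration, which random ordering and unpredictable delays largely prevent. They should mainly raise the floor and lower the plateau. The 750 ms response window is long compared with the integration time, so it should do little to favour particular durations.

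Each cat should therefore show a rising curve that levels off. Success should be lowest at 17 ms, perhaps close to the estimated guessing rate, climb through 33 and 50 ms, and remain approximately flat from about 67 to 180 ms. The plateau will probably lie below 100%, at a height that depends on the cat and its step size. The bend should fall around 50–70 ms, located only as precisely as the six durations allow.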